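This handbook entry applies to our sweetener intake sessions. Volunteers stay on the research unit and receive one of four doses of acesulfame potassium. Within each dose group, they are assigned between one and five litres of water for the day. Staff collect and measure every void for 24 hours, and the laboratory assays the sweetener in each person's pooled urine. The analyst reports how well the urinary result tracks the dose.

A polar compound's urinary concentration falls as the water carrying it increases.

1. Check what drove urine output. In uniformly housed animals collected all day, little dilution may remain, so multiplying by volume can add more error than it removes. Our volunteers' water allowances differ up to fivefold, making dilution substantial.
2. Multiply concentration by total volume as usual, because this sweetener is excreted largely unchanged and supervised collection makes the volumes dependable.
3. Regress milligrams excreted on dose, since concentration would partly reflect the drinking assignment.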